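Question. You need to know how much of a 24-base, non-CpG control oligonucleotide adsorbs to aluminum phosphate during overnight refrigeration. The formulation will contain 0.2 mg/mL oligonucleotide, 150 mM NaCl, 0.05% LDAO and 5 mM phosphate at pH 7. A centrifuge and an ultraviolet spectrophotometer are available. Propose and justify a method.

Model answer. This equipment measures binding indirectly, through a total loss. An indiscriminate total overstates its intended component whenever something else contributes. Thus an antibody assay that detects both single chains and active trimers of the blood protein ANGPTL3 reports too much active protein.

Here adsorbed DNA is the intended component, and precipitated DNA would be counted with it, making a negatively charged adjuvant seem a fair carrier. With CpG oligonucleotides, 0.05% LDAO can cause such loss, probably by precipitation, even in clear saline at pH 7. Partial depletion should therefore first raise suspicion of the detergent. The evidence is inconsistent across laboratories and concerns a different sequence, so the method must begin with a test.

Prepare replicate aluminum-free tubes with and without LDAO, refrigerate overnight, centrifuge, and read A260 against matched blanks. Only the detergent-free tubes define full recovery, because the others may suffer the loss themselves. Lower LDAO if necessary until both agree. Then add adjuvant under those conditions and report 1 − (supernatant concentration/control concentration) as the bound fraction.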